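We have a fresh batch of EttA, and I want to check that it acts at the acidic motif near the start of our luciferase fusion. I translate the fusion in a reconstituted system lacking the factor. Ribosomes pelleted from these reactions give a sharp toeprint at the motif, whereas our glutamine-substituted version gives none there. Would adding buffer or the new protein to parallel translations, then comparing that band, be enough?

Yes, run buffer against 5 µM active EttA on both templates and watch for loss of the native motif band. Clearance indicates rescue of a stable stall.

This comparison can miss a site when ribosomes leave no toeprint without the factor, probably because they detach. That is when capture with ATPase-deficient EttA-EQ2 is useful. Your complexes survive pelleting and already give a motif-specific signal, so trapping is unnecessary. Keep the incubation, pelleting and loading matched, and go ahead as you proposed.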